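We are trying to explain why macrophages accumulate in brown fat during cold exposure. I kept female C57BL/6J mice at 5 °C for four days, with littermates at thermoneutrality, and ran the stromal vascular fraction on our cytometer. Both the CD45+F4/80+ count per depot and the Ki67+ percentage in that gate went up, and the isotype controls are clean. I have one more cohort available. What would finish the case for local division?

Most people would repeat the experiment with EdU in the same gate, but that leaves the cycling cells unidentified. F4/80 also stains monocyte-derived dendritic cells, which expand in the cold, and isotypes cannot flag real staining. Transcripts place proliferation mainly in dendritic cells, although that evidence covers one depot and time point and lacks flow confirmation.

Use your cohort to split the gate. Give a two-hour EdU pulse on day four. Exclude eosinophils and monocytes, take CD64+MerTK+ cells as macrophages, and find CD11c+MHCII+ dendritic cells among the rest. Add CD11b and CD209a to identify the monocyte-derived subset.

Record each subset's count per depot, share of the gate (w) and labelled fraction (p). The pooled reading is P = Σ(w × p), and each subset supplies w × p / P of it. Hypothetically, dendritic cells filling a quarter of the gate and cycling at 30%, beside macrophages at 2%, would supply five sixths of the signal.

Back-gate EdU+ events onto the identity markers. Conclude that macrophages divide more only if their own labelling rises.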